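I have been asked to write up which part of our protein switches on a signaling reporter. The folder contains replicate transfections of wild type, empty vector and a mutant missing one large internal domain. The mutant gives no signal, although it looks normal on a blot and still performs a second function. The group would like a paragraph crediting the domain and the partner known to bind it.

All I can write today is that the mutant is inactive. Removing that much protein could disable an intact segment next door, and neither the blot nor the surviving function would reveal it.

I need gapless deletions of about 10 to 25 residues across the domain and both flanks. I also need truncations from each end, in one isoform, to see whether a piece without the domain works alone. I will score each as (mutant − empty vector)/(wild type − empty vector) within its own experiment.

A small inactivating deletion inside the domain would support the group's idea. If only a flanking deletion silences the reporter, and a fragment carrying that flank works without the domain, the flank gets the credit.

Any required stretch then gets scrambled or unrelated replacements of equal length, especially if it joins two domains. An activity that survives probably needs it for spacing. I must ask this separately for the second function. The partner can wait until I have a mapped segment to compare with its binding site.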